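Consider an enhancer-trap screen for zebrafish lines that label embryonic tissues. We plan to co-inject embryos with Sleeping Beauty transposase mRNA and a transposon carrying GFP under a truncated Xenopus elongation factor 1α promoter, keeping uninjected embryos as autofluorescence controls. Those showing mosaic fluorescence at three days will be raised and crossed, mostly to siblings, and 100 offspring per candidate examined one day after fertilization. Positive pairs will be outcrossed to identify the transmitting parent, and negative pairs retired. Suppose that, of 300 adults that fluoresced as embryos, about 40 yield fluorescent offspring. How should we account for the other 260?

Fluorescence in an injected embryo can come from unintegrated plasmid or from insertions in somatic cells, so it says little about the germline. Many of the 260 probably have no germline insertion.

However, the screen scores expression, and an enhancer trap is designed to depend on where it lands. An insertion far from a suitable enhancer, or in silenced chromatin, can be inherited without giving visible GFP. One that switches on after the first day will also be missed. Founder germlines are mosaic too: 100 offspring give about a 95% chance of catching an insertion present in 3% of them, but only about 63% at 1%.

To separate these cases, we would run GFP PCR on pooled offspring before retiring negative pairs, then examine larger clutches at later stages from any that test positive.

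The 260 are therefore an unresolved mixture of true non-transmitters, rare transmitters, and carriers of silent or later-expressing insertions. The 40 of 300, about 13%, is our yield of detectable founders and only a lower bound on germline transgenesis.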